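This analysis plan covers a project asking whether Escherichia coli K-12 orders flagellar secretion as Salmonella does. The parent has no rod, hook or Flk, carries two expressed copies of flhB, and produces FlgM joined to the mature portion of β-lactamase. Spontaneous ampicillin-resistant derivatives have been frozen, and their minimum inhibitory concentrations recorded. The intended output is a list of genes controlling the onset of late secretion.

We will first delete fliP in each derivative and retest resistance. Those still resistant will leave the list and undergo secY sequencing, because prl alleles let Sec carry the unaltered reporter. With recessive flhB mutants masked, these could make up half the collection, though that estimate is tentative and may differ in E. coli.

Derivatives that need fliP will be sequenced at fliQ, fliP and fliR first. We will not score a requirement for FliK as evidence of assembly, since a partly defective pore lets FliK trigger switching without any structure.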